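Dear colleague,

Fluorescence is meant to tell gel makers how far crosslinking has gone in silk and tissue matrix. Unfortunately, the matrix has a glow of its own, which drops once enzyme and peroxide are added, possibly by oxidation. The reaction then looks weaker than it is.

Microbiologists following growth by optical density meet something similar in coloured wood extracts. The bacteria can remove colour while adding turbidity, so a growing culture seems idle. Each instrument lumps the wanted signal together with one belonging to the material.

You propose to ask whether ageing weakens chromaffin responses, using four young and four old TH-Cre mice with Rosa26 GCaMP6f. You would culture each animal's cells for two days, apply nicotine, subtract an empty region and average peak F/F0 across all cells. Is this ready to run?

Your material is the cell, whose autofluorescence survives subtraction of an empty region. Unlike those fading backgrounds, it could mislead while perfectly steady, by padding the denominator. Whichever age yields more poorly labelled cells would seem to admit less calcium.

Please revise the plan. TH-Cre expression is uneven, and very faint cells give about a seventh of the usual ratio with normal kinetics, probably for this reason. Record baseline brightness at fixed settings, include reporter-negative cells of both ages, and verify expression by GFP staining. Report counts, amplitudes and timing separately for dim and bright cells. If breeding hasn't begun, consider Sox10-Cre for its more even coverage.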